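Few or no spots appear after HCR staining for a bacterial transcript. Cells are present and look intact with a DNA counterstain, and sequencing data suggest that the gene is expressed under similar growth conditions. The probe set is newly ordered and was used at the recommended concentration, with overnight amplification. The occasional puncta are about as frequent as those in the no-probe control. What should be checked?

Check permeabilization first, since DNA stains enter cells that exclude HCR reagents. Run a 16S rRNA HCR control with the same amplifier.

If that fails, titrate lysozyme, starting around 1 mg/mL for 10 to 30 minutes, or higher for Gram-positives. Also try proven hairpins, heated separately to 95°C for 90 seconds and cooled for 30 minutes before mixing.

If 16S is bright, confirm that the new probes are antisense, match your strain and carry the initiator for your amplifier. Then check expression by RT-qPCR on the same culture, and fix directly in the medium, since mRNA can decay during pelleting.

For a scarce transcript, try fourfold more probe and additional probe pairs, ideally alongside an overexpressing control. Longer amplification is unlikely to help.

In mycobacteria, abundant 16S can label while too little probe enters for mRNA. Digesting the capsule and mycolic acids before lysozyme may help, though not always, so check with a housekeeping mRNA.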